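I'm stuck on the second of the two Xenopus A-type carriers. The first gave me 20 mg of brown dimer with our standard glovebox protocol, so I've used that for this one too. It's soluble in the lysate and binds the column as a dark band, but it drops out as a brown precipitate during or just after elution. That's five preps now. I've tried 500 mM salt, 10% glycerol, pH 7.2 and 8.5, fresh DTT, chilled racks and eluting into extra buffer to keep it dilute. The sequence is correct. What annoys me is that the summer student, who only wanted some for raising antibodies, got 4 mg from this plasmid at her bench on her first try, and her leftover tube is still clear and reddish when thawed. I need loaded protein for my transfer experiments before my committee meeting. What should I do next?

Repeat the student's prep at the bench, exactly as she did it. Her clear, reddish sample suggests a soluble [2Fe–2S] form, which may be just what you need. Paralogs can need different atmospheres: mouse ISCA2 purifies well anaerobically, while His-tagged ISCA1 can precipitate there, for unknown reasons, yet stay soluble in air with a transferable cluster. Air helps some proteins and alters others, so check yours.

First, take a spectrum of her tube and measure iron and sulfide. Bands near 320 and 420 nm, with about two irons and two sulfides per dimer, would support good [2Fe–2S] loading, even without a 460 nm shoulder. The sulfide matters because A-type carriers can also bind iron alone.

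Get her notes, since oxygen may not be the only difference. DTT on a nickel column, for example, can itself produce brown material. Grow the cells her way and split an anaerobic lysate between bench and box, using her buffers and desalting immediately. If both halves survive, your standard recipe or expression conditions are responsible. Choose by loaded yield if their spectra match, and otherwise use the box. If only the bench half survives, air is the difference. Go ahead, but since air can convert [4Fe–4S] to [2Fe–2S], check the original cluster type later by whole-cell Mössbauer of induced and uninduced ⁵⁷Fe-labeled cultures.

Take the soluble protein into the box, exchange a portion into anaerobic buffer and recheck its solubility and spectrum before a pilot transfer, reporting it as aerobically purified. Include DTT for [4Fe–4S] acceptors, since fusing two [2Fe–2S] clusters requires electrons. If loading is low, reconstitute a small portion with one [2Fe–2S] equivalent per dimer. Should that precipitate, or should you need a [4Fe–4S] donor, coexpress it with your first carrier, since ISCA1 and ISCA2 form a functional heterodimer.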